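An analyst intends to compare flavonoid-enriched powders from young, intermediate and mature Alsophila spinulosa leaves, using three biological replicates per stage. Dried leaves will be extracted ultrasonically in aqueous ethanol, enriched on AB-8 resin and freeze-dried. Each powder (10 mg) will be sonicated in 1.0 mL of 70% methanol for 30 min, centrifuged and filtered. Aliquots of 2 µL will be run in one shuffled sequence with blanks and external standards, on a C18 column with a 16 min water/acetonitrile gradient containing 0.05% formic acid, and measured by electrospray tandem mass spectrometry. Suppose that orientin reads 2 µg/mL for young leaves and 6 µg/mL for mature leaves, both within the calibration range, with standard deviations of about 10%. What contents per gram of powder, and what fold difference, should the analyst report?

The detail to notice is that quantification relies on external standards, so there is no internal standard to correct for changes in electrospray response between injections. If all the young samples were run first and the mature samples last, drifting sensitivity could imitate a difference between stages.

Here the order is shuffled, so drift is spread across the stages and appears mainly as scatter. Nine samples on a 16 min gradient, with blanks and standards, take only several hours, during which response would typically move by roughly 5–15%. The replicate standard deviations of about 10% already include that fluctuation, along with biological and preparation variability. It is far too small to produce a threefold difference, so the readings can be converted directly.

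Each content is the measured concentration multiplied by the extraction volume and divided by the mass of powder. The 2 µL injection volume does not enter the calculation, because samples and standards are injected alike.

For young leaves, 2 µg/mL × 1.0 mL ÷ 0.010 g gives 200 µg/g. For mature leaves, 6 µg/mL × 1.0 mL ÷ 0.010 g gives 600 µg/g.

The analyst should report orientin contents of 0.20 ± 0.02 mg per gram of enriched powder for young leaves and 0.60 ± 0.06 mg per gram for mature leaves (mean ± standard deviation, n = 3). The mature-leaf powder contains about three times as much orientin.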